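When a fixed quantity is shared out, each recipient's portion depends on the others. In cell-free translation, natural transfer RNAs can take codons intended for laboratory transcripts, probably because their modifications make them stronger rivals. The transcripts then contribute little despite being present.

Likewise, a fungus growing densely on agar makes little visible pigment in response to a nearby bacterium, possibly because each cell gets too little of the inducing compound. Neither weak reading means that the thing being sought is missing.

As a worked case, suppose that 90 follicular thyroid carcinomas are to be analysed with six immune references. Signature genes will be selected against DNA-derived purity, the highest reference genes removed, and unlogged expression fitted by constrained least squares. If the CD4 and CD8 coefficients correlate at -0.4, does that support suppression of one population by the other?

The quantity shared out here is T cell expression, and the recipients are two similar profiles. Unlike codons or inducer, it is allotted by a calculation, which attends mostly to the largest errors. One extreme gene can hand it to either profile, making the other population look suppressed.

The correlation alone therefore cannot support the claim. Values of -0.3 or below can arise from a few genes that soar in tumors while escaping the reference trim. Before interpreting or combining subsets, form the union of each tumor's most expressed signature gene, remove it from both matrices, and refit. Iterate until r exceeds -0.3. That endpoint is imposed by the analyst, so use independent staining to judge whether an inverse relationship exists.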